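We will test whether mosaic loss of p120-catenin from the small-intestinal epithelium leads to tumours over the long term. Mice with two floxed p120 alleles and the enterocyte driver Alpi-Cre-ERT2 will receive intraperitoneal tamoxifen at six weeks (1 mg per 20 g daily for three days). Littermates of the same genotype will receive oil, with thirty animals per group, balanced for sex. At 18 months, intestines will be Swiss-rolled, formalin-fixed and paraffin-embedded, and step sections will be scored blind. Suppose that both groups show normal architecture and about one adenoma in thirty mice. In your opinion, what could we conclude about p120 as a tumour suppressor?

The driver decides this experiment. Alpi is expressed in enterocytes and their committed precursors, but not in the crypt stem cells that maintain the epithelium. Enterocytes are shed within roughly three to five days, so three tamoxifen injections will create p120-null cells that are replaced by undeleted cells within a week or two.

For the deletion to last, some targeted cells would have to become stem cells. Enterocyte precursors can do this after severe crypt injury, but none is planned, and we cannot count on rare spontaneous events. Both groups will therefore spend more than sixteen months with essentially normal p120. One adenoma in thirty is compatible with background incidence, and we can conclude nothing about whether sustained p120 loss causes tumours. Blinding and littermate controls cannot make up for the missing knockout.

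Use a driver that reaches stem cells, such as Villin-CreERT2 with tamoxifen titrated for mosaic deletion, or Lgr5-CreERT2. Confirm by staining that p120-negative crypts persist at one or two months before ageing the cohort, and stain again at the end.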